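Size separation of plasma is meant to reveal which protein carries a drug. A fatty-acid-linked oligonucleotide emerges where albumin does, yet can still emerge there when albumin is absent, possibly riding on scarcer proteins of similar size.

Gels likewise measure a copying enzyme's jumps onto a second template. Jumps onto another copy of the first template can yield equally long products, inflating the count. Both methods give different things one address.

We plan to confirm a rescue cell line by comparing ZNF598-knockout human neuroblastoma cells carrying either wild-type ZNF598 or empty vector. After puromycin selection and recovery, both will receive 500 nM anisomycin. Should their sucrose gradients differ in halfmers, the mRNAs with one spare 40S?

This test also names a species by size, so anything similar will be counted with it.

| Signal | Credited to | Other occupant |
|---|---|---|
| Plasma peak | Albumin | Possibly other carriers |
| Gel band | Intended jump | Jump to first template |
| Halfmer | Ribosome splitting | Possibly queued initiation complexes |

Halfmers could therefore look similar in both lines, making a successful rescue seem a failure.

Expect them even with empty vector, because anisomycin induces them without ZNF598. Working ZNF598 should instead restore the loss of polysomes and the gain in both 60S and 80S. Run each line stressed and unstressed, express those three regions as proportions of ribosomal absorbance, and compare the changes across biological replicates. Keep halfmers out of the verdict.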